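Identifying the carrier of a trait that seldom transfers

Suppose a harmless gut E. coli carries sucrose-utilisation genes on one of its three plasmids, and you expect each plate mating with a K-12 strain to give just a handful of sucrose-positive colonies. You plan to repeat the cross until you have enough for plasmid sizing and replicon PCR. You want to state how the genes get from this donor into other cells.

Repeating the same cross gives a better picture of that recipient, but it can leave other routes unseen. In one Salmonella IncA/C–IncX1 system, changing the recipient changes the main product, for reasons still unknown. Not every lab sees the same behaviour, so find out whether your donor shows it.

Set up a grid with independent donor cultures as rows and several recipient strains as columns. Four rows is a practical size. Use the same culture all along each row. Type colonies from throughout the grid by plasmid size and by PCR for the sucrose genes and each replicon.

If types line up by row, add independent matings. An early rearrangement in a culture is one possible explanation.

If types line up by column, keep all the recipients in later work, and don't read their proportions as rates in the gut.

If the grid is uniform, remember that an untested strain can still yield a different main product.

Whichever pattern appears, report each column separately and name the tested strains in your conclusion.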